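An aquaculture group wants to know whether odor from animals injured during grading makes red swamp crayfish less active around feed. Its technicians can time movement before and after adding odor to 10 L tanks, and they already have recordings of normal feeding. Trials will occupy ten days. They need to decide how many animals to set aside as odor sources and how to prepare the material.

Any observed slowing reflects both the subject's sensitivity and the stimulus's strength. With a different donor daily, strength varies with date, and the two effects become inseparable. A common pool removes that variation, provided it is large enough and survives storage.

Volume follows from dilution. Three humanely killed donors of both sexes, each supplying ten cut faces rinsed with 10 mL apiece, yield 300 mL. Diluted tenfold, this makes 150 doses of 20 mL. Exposure equals working concentration times dose volume over tank volume, here 0.002 donors per liter.

Storage requires filtering the pooled rinse and immediately freezing daily portions at −20°C. Dilute after thawing and use within about 3.5 hours.

Northern crayfish rinse lasts about a month this way, but findings on freezing conflict, and red swamp crayfish may differ. Before committing, test fresh rinse, frozen rinse and water at the planned dose. If both rinses reduce movement similarly relative to water, proceed with continuing water controls. If only fresh rinse works, suspect storage. If neither works, revisit the dose or assay.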